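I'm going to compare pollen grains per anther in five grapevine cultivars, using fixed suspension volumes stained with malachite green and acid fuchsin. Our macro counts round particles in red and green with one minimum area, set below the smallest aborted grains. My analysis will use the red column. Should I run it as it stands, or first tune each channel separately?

**Accepted answer:** Counting by outline does invite mistaken identity. In bone grafts, round holes get called fat cells although they can be fat-free, probably pockets of leftover gel.

To mislead you, though, the false objects must enter the number you use. Some grapevines carry small stained blobs on viable grains, probably extruded cytoplasm. These add to the green count alone and inflate viability, which is why viability assays need a higher minimum in green, just below the smallest viable grain.

Your green column may well contain blobs, but grains per anther comes entirely from red, where they don't register. Tuning green couldn't change your comparison, and your existing minimum already keeps the aborted grains. Run the macro unchanged, sum each sample's red counts, and scale by the fraction of suspension imaged and the number of anthers.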